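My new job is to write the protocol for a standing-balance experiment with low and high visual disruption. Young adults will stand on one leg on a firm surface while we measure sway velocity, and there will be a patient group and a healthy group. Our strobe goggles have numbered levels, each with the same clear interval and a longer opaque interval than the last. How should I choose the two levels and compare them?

It is tempting to pick a small number and a large number and call them doses. However, with this kind of goggle and stance, the higher setting can fail to produce more sway, so I could end up comparing equally difficult conditions. In chronic ankle instability, the lower setting can even produce faster sway, though the evidence for that is thin.

The pattern is known for about 50% occlusion at 5 Hz followed by about 82% at 1.75 Hz, and I shouldn't assume it for milder settings. Its cause is unsettled. It could reflect flicker, little further loss of useful vision, or practice before the second setting.

First, I will look up the timings in seconds. Occlusion is opaque / (clear + opaque), and frequency is 1 / (clear + opaque). Both belong in the methods, because raising the level changes both.

Second, and most important, I will pilot my two candidates in both orders, in both groups, with eyes-open and eyes-closed trials for reference. I will compare sway velocity and the number of failed attempts.

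Third, I will act on the pilot. If the first setting is worse whichever it is, participants need familiarization. If the higher one is otherwise no harder, milder settings or flicker-free dimming are the first things to try, although neither is known to solve it.

Fourth, I will counterbalance the main sessions where safe and record every failure. Throwing failures away may hide the worst sway, and retakes add practice and fatigue.

Fifth, I will convert each score to 100 × (strobe − normal vision) / normal vision and enter setting as a category. I will test the group-by-setting interaction before pooling, since a combined average can hide a group difference.

The levels become graded steps in my protocol only if the higher is reliably harder in both orders. Failing that, I will keep one level as the visual challenge and use softer foam for any steps.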